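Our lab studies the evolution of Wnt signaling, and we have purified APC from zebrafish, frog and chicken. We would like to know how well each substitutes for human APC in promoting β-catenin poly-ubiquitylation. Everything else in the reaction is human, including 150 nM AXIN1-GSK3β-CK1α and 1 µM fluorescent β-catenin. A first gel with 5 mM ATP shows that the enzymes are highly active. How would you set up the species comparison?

Make phosphorylation slow enough for APC to matter. Your AXIN1 complex can drive extensive ubiquitylation by itself, so good and poor substitutes could look similar, tempting you to infer conserved activity. Partly blocking GSK3 suppresses that unaided route preferentially.

1. Compare human APC with no APC over 0 to 20 µM CHIR-99021. Equalize DMSO, add ATP last, and sample at 15, 30 and 60 minutes.
2. Measure f, the proportion of β-catenin fluorescence carrying more than two ubiquitins.
3. Select the greatest fold stimulation that preserves a readable baseline and some unmodified substrate. Around 5 µM for 30 minutes, human APC may give roughly sixfold. Treat this as a first guess for your preparations.
4. Apply the selected dose to every species and both references in three independent experiments, each with 200 nM APC where present.
5. Express activity as [f(ortholog) − f(no APC)]/[f(human) − f(no APC)].

Omit the AXIN1-kinase complex for your negative control, since the drug leaves activity at these doses. The scores will describe cooperation with human partners in a tube.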